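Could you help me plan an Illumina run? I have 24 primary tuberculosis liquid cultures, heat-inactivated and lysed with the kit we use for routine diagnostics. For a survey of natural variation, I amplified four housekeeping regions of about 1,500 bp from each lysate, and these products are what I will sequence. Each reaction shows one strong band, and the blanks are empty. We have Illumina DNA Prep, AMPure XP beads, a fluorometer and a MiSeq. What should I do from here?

You can use the ordinary amplicon workflow.

The lysis reagent matters when genomic DNA from the extract goes into tagmentation itself. In that case each reagent needs testing, because chemistry and yield are poor guides. Alkaline GenoLyse can work after ethanol precipitation and bead clean-up, despite denaturing DNA, while Xpert buffer can give high yields and failed libraries. Your input, however, is PCR product. It is newly made double-stranded DNA, and the bands show that your lysates have already done their job. You do not need to precipitate them, re-extract or run a comparison with CTAB.

1. Clean each product with AMPure XP beads, following the manufacturer's PCR purification instructions, to remove primers, enzyme and salts.
2. Measure each cleaned product with a fluorometric assay for double-stranded DNA.
3. Combine the four products from each culture in equal molar amounts. Since their lengths are similar, equal masses will do. Keep the cultures separate.
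4. Take 100–500 ng of each mixture into Illumina DNA Prep, or adjust the cycle number as the guide directs if you have less. Give each culture its own index pair, and carry a blank through.
5. Check library concentration and fragment size, pool evenly, and load at the concentration recommended for your MiSeq kit.
6. Sequence with paired 150-base reads. Estimate the ceiling on mean depth as reads × read length × mapped fraction ÷ target length. Your target is about 6,000 bases, so 20,000 reads per culture, assuming 90% map, would give 450× before losses.
7. Trim adapters, map to the reference, mask the primer sites, and inspect depth across every region before calling variants.

Tagmentation covers the last 50 or so bases at each end of an amplicon poorly, so check that the positions you care about lie further in. With that confirmed, go ahead and book the run.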